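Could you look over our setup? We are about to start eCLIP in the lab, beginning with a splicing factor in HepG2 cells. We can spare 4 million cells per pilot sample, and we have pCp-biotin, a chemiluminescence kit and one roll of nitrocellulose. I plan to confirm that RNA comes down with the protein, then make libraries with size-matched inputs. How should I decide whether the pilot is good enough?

Put an unirradiated sample next to your crosslinked one, on the very roll you will use for libraries. A crosslinked lane alone can mislead, since some nitrocellulose gives signal from HepG2 pulldowns that had no UV. About a tenth of the crosslinked intensity is typical there, and stock with little contaminating RNA can show more than other stock.

1. Immunoprecipitate from 4 million cells per condition.
2. Replace the RNA adapter with pCp-biotin, using half reactions (250 pmol).
3. Run the gel, transfer and develop both lanes together.
4. Within the area you will excise, divide the no-UV signal by the crosslinked signal.

Should the result exceed about 0.2, which is only a rule of thumb, make libraries on a lower-background product as well. Keep your roll if enrichments and significant peaks agree between products about as closely as replicates do.

You don't need a blank control, as enrichment over input generally changes little with this background. If you see a faint lane beside a strong one, start your libraries.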